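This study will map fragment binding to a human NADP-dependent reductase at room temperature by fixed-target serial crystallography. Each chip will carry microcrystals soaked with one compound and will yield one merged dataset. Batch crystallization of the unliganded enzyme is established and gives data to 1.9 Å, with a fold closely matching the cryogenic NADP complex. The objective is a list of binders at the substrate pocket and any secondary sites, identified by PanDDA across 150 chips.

The primary analysis will use microcrystals grown with saturating NADP, unless local comparison of density, B-factors and missing residues shows that the apo cofactor loops are already ordered. Merging many crystals does not guarantee a uniform background, since mobile loops can shift their populations between batches and chips. PanDDA would report those shifts as events, even at high resolution. The NADP pocket is not an objective, so filling it costs little.

1. NADP will be added before batch crystallization, without substrates or inhibitors. Its free concentration, L, must give L/(L + Kd) above 0.95.
2. A mock-soaked chip must retain cofactor density and ordered loops. If occupancy falls, soaking solutions will also contain NADP.
3. About 40 solvent-only datasets and several fragment datasets will form a pilot. Recurring loop events will prompt completion of the ground-state model and, if persistent, a change of protein state.
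4. Residual density beside convincing ligands will be examined for fragment-stabilized conformations.

Direct evidence for this choice is limited, so the pilot will determine whether full collection proceeds.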